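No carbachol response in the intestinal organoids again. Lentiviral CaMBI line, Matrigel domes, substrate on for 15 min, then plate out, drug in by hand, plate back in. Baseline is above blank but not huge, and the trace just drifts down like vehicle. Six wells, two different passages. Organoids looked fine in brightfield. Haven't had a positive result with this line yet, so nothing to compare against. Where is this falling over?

Most likely you're missing the peak, which can pass within the time it takes to reload the plate. In order, I'd check these:

1. Fix the timing by injecting 100 µM carbachol while reading one well every second. Without an injector, dose on a microscope during recording.
2. Matrigel may slow substrate and drug delivery. Release organoids with cold recovery solution and settle them onto thinly coated white wells.
3. Expression may be weak or silenced. Check reporter fluorescence, then sort or reselect if patchy. Overexpressed CaMBI 110 can also form puncta, leaving cells unresponsive. That may not happen in organoids, but if you see puncta at high magnification, try lower expressers.

Finish each well with 5 to 10 µM ionomycin in calcium-containing buffer. No rise points to the sensor or substrate delivery. If only ionomycin works, try fresh carbachol and 100 µM ATP, then use a calcium dye to check that the organoids respond at all.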